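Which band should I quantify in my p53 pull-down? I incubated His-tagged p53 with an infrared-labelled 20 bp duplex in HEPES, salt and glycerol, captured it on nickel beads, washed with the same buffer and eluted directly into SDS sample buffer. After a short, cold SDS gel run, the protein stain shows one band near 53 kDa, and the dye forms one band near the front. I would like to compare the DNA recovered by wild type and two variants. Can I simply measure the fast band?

Most people would integrate the fast band and compare it with known amounts of probe, and that is right here.

That band would miss some DNA if the complexes had been fixed. After mild glutaraldehyde treatment, p53 can carry a short duplex through a cold SDS gel, even though the reagent reacts poorly with duplex DNA. Some dye then runs with the tetramer, near 260 kDa, and with larger assemblies. Your samples went from plain binding buffer into SDS, so nothing holds the complexes together as the protein unfolds. Monomeric protein and a single fast dye band are just what release should look like.

Go ahead as follows.

1. Set up wild type and both variants with equal protein, probe and bead amounts. Include beads with probe but no protein to measure background sticking.
2. Wash every sample for the same time, since bound DNA can dissociate during washing, and elute in equal volumes.
3. Load equal fractions beside a dilution series of the probe in the same sample buffer.
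4. Stop the run while the probe is still in the gel. Use a loading dye suited to infrared imaging, such as Orange G, because bromophenol blue can fluoresce near your band.
5. Scan without saturating the detector, subtract local background and convert each fast band to a DNA amount using the standards.
6. Stain the gel and measure the p53 monomer within the stain's linear range.
7. Calculate recovery as (sample DNA − beads-only DNA) / p53 signal, then divide each variant's value by the wild-type value.
8. Repeat with independent binding reactions, and include a scrambled duplex if you want to claim sequence specificity.

Report the result as relative DNA recovery under your wash conditions. It is not an equilibrium affinity, but it answers the comparison you are making.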